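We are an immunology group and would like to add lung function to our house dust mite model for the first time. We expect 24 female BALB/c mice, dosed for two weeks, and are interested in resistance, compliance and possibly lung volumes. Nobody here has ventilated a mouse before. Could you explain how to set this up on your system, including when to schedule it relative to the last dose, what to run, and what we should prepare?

Measure 24 hours after the last dose, making compliance from a full-range pressure volume loop your primary outcome. It can fall by a third while oscillations and partial loops look nearly normal. Assuming a flexiVent, allow 30 to 40 minutes per mouse and stagger dosing so you test eight daily, with groups mixed.

1. Get approval for terminal tracheostomy, paralysis and degassing, and arrange supervised practice on six spare mice.
2. Prepare the lung volume hardware, 18 or 20 gauge cannulas, suture, a warming pad and heart rate monitoring. Calibrate with the actual cannula.
3. Anesthetize, typically with ketamine at 100 mg/kg and xylazine at 10 mg/kg intraperitoneally, as agreed with your vet. Tie the cannula in firmly.
4. Ventilate at 150 breaths/min, 10 mL/kg and 3 cmH₂O PEEP. Confirm surgical depth before any paralytic, then follow heart rate, since reflexes disappear.
5. Give two deep inflations, check for leaks, and record three baseline oscillation sets and partial loops. These provide resistance, compliance and inspiratory capacity.
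6. Degas last, since it is terminal: five minutes of pure oxygen, then five occluded. Inflate slowly to 40 cmH₂O for total lung capacity and deflate to −10 for residual volume. Full-range compliance is the deflation slope around 3 to 7 cmH₂O.
7. Confirm death, then collect lavage and tissue.

For hyperresponsiveness, use separate mice, since constriction distorts the loop. Replace degassing with nebulized saline, then 3.125, 6.25, 12.5, 25 and 50 mg/mL fresh methacholine, recording for about three minutes each before euthanasia. Reject fits with a coefficient of determination below 0.9.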